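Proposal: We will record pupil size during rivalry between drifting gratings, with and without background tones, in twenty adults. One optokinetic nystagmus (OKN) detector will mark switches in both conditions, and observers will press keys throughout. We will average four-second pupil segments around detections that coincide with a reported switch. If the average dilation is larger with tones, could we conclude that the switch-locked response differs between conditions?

Review: The events here come from an imperfect automatic counter. When such a counter adds false events steadily and misses a share of real ones, low totals rise and high totals fall. That is probably why OKN tends to overcount slow switchers and undercount fast ones, understating differences in rate.

For this to mislead, however, the conclusion must depend on how many events are counted. The applicants are averaging a signal around events, each of which lines up with a reported switch, and both conditions share a detector. A missed switch mainly costs them one segment. A reliably larger dilation would therefore support their conclusion, and I recommend comparing the averages as proposed.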